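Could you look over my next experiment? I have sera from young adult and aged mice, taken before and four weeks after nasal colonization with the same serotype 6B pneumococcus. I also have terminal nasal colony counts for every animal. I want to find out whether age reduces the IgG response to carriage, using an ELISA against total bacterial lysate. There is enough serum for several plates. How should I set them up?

Most people would coat with a mid-log broth lysate, but that poorly represents the biofilm bacteria your mice carried. It can understate carriage antibodies and flatten a real difference between ages. Run a biofilm lysate beside it before accepting that the groups respond equally.

1. Verify by crystal violet staining that your isolate forms substantial biofilm. Add a strong former if it does not, since weak ones offer little extra signal.
2. Seed a polystyrene dish at 1:100 in Todd-Hewitt broth with 0.5% yeast extract. After 24 undisturbed hours at 37°C in 5% CO₂, wash twice with PBS and collect what adheres.
3. Lyse these cells and mid-log cells identically, equalize protein by BCA, and coat each at 2 µg/mL.
4. Assay every bleed on both, titrating around 1:1,000. The early bleeds should remain low.
5. Present both age comparisons and each mouse's background-corrected biofilm-to-broth ratio, flagging broth readings near background.

Use your colony counts to see whether unequal carriage explains any difference. The coating advantage has been examined in few strains, so measure its size in yours.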